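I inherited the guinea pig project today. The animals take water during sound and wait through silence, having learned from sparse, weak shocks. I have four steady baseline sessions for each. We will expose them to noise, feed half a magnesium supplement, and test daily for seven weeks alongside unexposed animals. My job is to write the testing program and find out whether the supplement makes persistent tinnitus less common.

My instinct is to disable the shock, since I might otherwise train an animal to ignore its tinnitus. But the shock is what maintains the waiting. Without it, I should expect unexposed animals to pass their baseline limits too, and false positives in both diet groups could bury any benefit.

So I will freeze the final training settings for everyone. That means the weakest one-second shock that breaks spout contact, on at most half of silent licks, never in the first two seconds. The caps are two per preceding frequency band and ten per session. Tinnitus-like licking can outlast punishment this sparse.

I will score licks per silent trial by band, taking the top of the four baselines as the cutoff. A persistent case must stay above it in at least one band across weeks five to seven.

I am borrowing from rats, so I must see that my unexposed animals hold steady and that sound licking stays unchanged. I should also word any recovery cautiously, because it could be relearning.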